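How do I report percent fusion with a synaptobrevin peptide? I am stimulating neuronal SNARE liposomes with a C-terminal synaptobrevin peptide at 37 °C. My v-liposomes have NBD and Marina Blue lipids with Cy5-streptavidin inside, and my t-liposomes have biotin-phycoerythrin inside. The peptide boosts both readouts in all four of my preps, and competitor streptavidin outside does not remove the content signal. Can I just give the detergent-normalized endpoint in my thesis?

Not yet. Peptide stimulation, like C2AB stimulation, can look strong with your labeling and much weaker the other way round. Your competitor only addresses leakage. Build a mirror set in which the t-liposomes hold both lipid dyes and Cy5-streptavidin, and the v-liposomes hold phycoerythrin. Check that sizes, protein levels, lipid concentrations and spectra match, then assay both sets side by side over several preps. Put both results in your thesis. If they differ by more than your preps do, don't call either endpoint, or their average, percent fusion. Even matching endpoints need calibration first.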